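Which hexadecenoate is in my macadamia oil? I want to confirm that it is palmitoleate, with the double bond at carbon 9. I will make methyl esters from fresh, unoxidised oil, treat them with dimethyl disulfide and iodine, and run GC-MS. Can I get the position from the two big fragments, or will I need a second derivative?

One derivative will do. A second, hydrogenated portion earns its place when there is oxygen next to the double bond, because some trans allylic acetates give paired thioethers that narrow things down only to three carbons. Your oil is unoxidised, so its hexadecenoate has a plain isolated bond and adds two methylthio groups across it.

Look for the adduct at mass 362. Cleavage between its sulfur-bearing carbons gives m/z 217 from the ester end and 145 from the methyl end for the 9-isomer. If that pair appears together, report the bond at carbon 9.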